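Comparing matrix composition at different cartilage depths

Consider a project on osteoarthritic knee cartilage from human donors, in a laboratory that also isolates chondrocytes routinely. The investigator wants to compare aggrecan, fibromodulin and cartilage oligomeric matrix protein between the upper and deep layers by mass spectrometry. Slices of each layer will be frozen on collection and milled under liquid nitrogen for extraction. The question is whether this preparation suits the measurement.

It does. Preparation becomes a concern when living chondrocytes are released by overnight collagenase digestion and then used to represent cells in the joint. They change their gene and protein expression during those hours, which is why cartilage is lightly fixed before cells are isolated for that purpose.

Here the slices pass directly from the freezer to the mill. No living cell spends a night in enzyme, so there is no opportunity for a response to isolation. The proteins of interest also lie in the matrix, which a digest would break down and wash away. Adding fixative would introduce cross-links without any benefit.

The ordinary procedure is therefore the right one. Separate the layers consistently between donors, freeze them promptly, and keep them frozen while grinding. Weigh the powder and extract it with the laboratory's usual buffer for matrix proteins. Process the upper and deep samples from each donor together so that handling is comparable, and take the unfixed extracts forward to mass spectrometry as planned.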